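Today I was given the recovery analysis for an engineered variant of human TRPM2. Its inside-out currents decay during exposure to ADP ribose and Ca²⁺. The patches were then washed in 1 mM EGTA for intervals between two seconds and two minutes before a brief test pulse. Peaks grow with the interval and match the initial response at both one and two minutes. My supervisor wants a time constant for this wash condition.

Rising peaks like these arise as channels leave the inactivated state during the wash. Wild-type human TRPM2 appears to stall there, trapping even the 1 nM Ca²⁺ left by EGTA, and needs 10 mM of the chelator CDTA without Mg²⁺ or ADP ribose to recover partly. This variant regains its whole response in EGTA, so the wash is adequate and I need no new recordings. I will normalize the peaks, fit an exponential against wash time excluding pulses, and report the time constant and plateau with the wash composition.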